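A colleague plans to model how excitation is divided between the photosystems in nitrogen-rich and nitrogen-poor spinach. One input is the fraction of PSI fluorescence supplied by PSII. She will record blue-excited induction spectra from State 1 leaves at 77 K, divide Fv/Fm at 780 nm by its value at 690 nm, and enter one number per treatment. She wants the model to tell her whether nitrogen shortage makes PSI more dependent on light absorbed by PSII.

The input needs revising before the model can answer that question. Her ratio credits direct PSII emission to spillover, which overstates PSI's dependence on PSII. Choosing 780 nm does not cure this. In such leaves, Fv/Fm is smallest at about 750 nm, and the ratio grows again at longer wavelengths. Lingering PSII emission may be responsible, but the rise occurs whatever its cause.

Her spectra will contain what she needs. She should calculate R = Fv/Fm at 10 nm spacing from 730 to 780 nm in each treatment, try the minimum as the PSI channel, and show the 780 nm result beside it.

The input should then be S = (R/R690 − γ)/(1 − γ), where γ is the proportion of Fm radiated by PSII itself. Values from 0 to 0.20 are workable at 760 nm, without being a bound. Across that span, a hypothetical ratio of 0.36 allows S anywhere from 0.36 down to 0.20.

Nitrogen supply might alter γ too, and a common value would conceal that. I recommend running the model across the range separately for each treatment, and keeping only the conclusions that hold with unequal shares.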